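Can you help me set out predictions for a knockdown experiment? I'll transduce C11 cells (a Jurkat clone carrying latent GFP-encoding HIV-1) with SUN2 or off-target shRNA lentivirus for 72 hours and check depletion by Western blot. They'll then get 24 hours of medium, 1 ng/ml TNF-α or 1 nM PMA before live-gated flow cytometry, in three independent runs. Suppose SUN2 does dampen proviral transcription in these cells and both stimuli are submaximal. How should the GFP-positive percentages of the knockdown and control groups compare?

Removing a brake on proviral transcription should push more cells over the GFP threshold, and your submaximal stimuli leave room to see that.

I considered whether transduction itself could reactivate the provirus. It can a little, but your off-target group shares that exposure, so it should largely cancel at comparable vector doses. Live gating would distort the comparison only if knockdown selectively killed a substantial share of the responding cells, which is unlikely if viability is similar.

C11 is also a single clone, whose integration site could affect its sensitivity to SUN2. That limits extrapolation to other latent cells, but both your groups share the same provirus and you are assuming SUN2 acts here, so it doesn't change the prediction.

With good depletion, you should see a higher GFP-positive percentage in the knockdown than in the control after both TNF-α and PMA, with each stimulus raising both groups above their medium values. In medium alone, expect a smaller absolute increase, possibly barely detectable, because activating signals are still scarce. Compare the percentages directly within each treatment, since a raised knockdown baseline could leave fold induction unchanged or even lower despite more cells reactivating.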